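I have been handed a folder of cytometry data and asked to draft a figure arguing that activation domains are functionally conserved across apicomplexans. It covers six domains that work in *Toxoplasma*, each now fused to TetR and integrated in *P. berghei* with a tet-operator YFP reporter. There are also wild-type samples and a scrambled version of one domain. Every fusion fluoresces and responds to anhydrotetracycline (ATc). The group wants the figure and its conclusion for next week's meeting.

A quick draft would label all six domains as conserved when some might do nothing in *P. berghei*. TetR alone can drive an operator reporter there, and ATc takes TetR off the DNA along with its cargo. I could be plotting the same baseline six times, and more replicates would only tighten the error bars around it.

The *Toxoplasma* results give me a shortlist and no more. Nor can the scramble be my zero, since a shuffled domain may activate as well as its parent or better. It only tells me whether residue order matters.

So my first request is a line expressing unfused TetR, matched to the others in locus, promoters and reporter. I must verify that every line carries one integrated copy, because variable dosage would spoil the comparison. Wild type already covers autofluorescence. I also want a fusion lacking operators, to see whether the signal depends on them, and constitutive YFP for scale.

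Next I will blot for TetR to check that protein amounts are comparable. Then I will measure all the lines together, treated and untreated, selecting schizonts by DNA content.

For the main panel, I will use mean fluorescence without ATc and plot (fusion − wild type) / (TetR-only − wild type). A value of one means the domain adds nothing detectable. The baseline is unexplained and known from a single reporter design, so ours could be close to zero. In that event I will plot fusion minus TetR-only. Repression gets its own panel.

Only domains significantly above TetR-only across independent experiments can support the conservation argument. The new line will not be ready next week, so for now my slide will say: "These lines show ATc-repressible expression, and the contribution of each domain is undetermined."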